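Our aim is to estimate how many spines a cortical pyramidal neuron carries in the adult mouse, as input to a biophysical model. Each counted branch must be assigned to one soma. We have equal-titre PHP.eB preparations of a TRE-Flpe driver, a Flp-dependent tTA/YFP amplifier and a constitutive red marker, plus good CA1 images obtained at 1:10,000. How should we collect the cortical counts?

Spine totals require isolated, bright cells, so begin with how those arise. If N cells are infected and each switches on with probability p, about Np are visible. Switching requires leaked Flpe to recombine an amplifier, so p depends on the copies of both genomes and on that cell type's promoter activity and leakiness.

Two consequences follow. First, the CA1 value of p does not carry over. Cortex needs about 1:300, thirty times your present driver, and Purkinje cells need about 1:30. Second, diluting everything removes both partners and lowers p nonlinearly, so only the driver should vary.

With equal titres, 3 µl of amplifier, 1 µl of marker diluted twofold and 1 µl of driver diluted D-fold give a ratio of 1/(3D). Hence D is 100, bracketed by 33 and 333.

Inject about 250 nl in replicate mice. At three weeks, estimate p as the labelled share of red pyramidal cells. Select the ratio giving separable arbors just off centre, then sum spine density times length across each cell's branches.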